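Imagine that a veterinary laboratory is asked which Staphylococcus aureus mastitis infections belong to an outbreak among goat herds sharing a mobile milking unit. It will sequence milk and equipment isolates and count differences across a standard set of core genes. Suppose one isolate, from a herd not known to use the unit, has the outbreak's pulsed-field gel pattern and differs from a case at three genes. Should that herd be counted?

The method follows from how the differences arise.

Bacteria accumulate mutations while living in a source, so an outbreak samples a varied population. Suppose two members each carry four different allele changes from their common ancestor. They are eight apart. A relative that branched off just before that ancestor could be only three from a third, unchanged member. Any cutoff that accepts eight also accepts three. Membership must therefore be judged by descent, meaning by clade.

Recovering descent requires a suitable tree. UPGMA merges the closest groups and assumes equal evolutionary rates, while neighbor joining makes no such assumption. In Listeria monocytogenes ST5, core genome UPGMA can place an unlinked gel match inside an outbreak clade where neighbor joining can separate it, possibly because unequal rates or missing calls outweigh the few distinguishing alleles. Minimum spanning trees can blur that boundary too. Treat the same error as possible in S. aureus, and proceed as follows.

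1. Sample both sides of the boundary. Sequence the cases, about fifty equipment isolates, unrelated gel matches and an outgroup of the same sequence type.
2. Make assembly-based or summary (combined) allele calls, since assembly-free calls alone can defeat neighbor joining as well.
3. For each pair, count differences at loci called in both. Build the neighbor-joining tree and root it on the outgroup.
4. Confirm with a whole-genome allele or SNP phylogeny. For SNPs, map reads to a closed outbreak genome, filter regions with three or more variants within 1,000 bp in any one genome, and infer a bootstrapped maximum likelihood tree.
5. List the variants separating the candidate from every clade member, inspecting reads where methods conflict.
6. Review equipment visits and animal purchases, because a herd outside the clade could still share a livestock supplier.

Leave the herd unassigned for now, and count it when the confirmed clade contains its isolate and the contact history supports the link.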